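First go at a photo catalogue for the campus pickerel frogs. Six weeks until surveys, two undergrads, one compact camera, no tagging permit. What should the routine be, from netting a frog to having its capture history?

I'd photograph each frog's back and legs in a standard way, release it on the spot, and match by eye. Pickerel frogs' squarish blotches suit this well, and software is only worth adding beyond a couple of hundred animals. Check now whether capture and handling need a state permit and animal care approval, since both can apply without tagging.

Survey a fixed route with consistent effort, weekly for at least five or six visits. If abundance is the aim, put three or four visits within two weeks so the population is roughly closed. Have one student handle and the other photograph and record. Use fresh, wet nitrile gloves, hold frogs singly and change the water between them, because their skin secretions can harm other amphibians.

Give every capture a unique number and photograph that on a card first. Rinse off any mud, then briefly hold the frog just under clear pond water in a matt grey tub, gently drawing its hind legs back by the ankles without twisting or fully straightening them. Water suppresses the gloss and skin shadows that obscure markings and mislead software, and the pose shows the leg bands consistently. Take three shots through still water from directly above at about 30 cm, with a ruler in view. Use shade or diffuse side lighting, without flash, to avoid glare. Record date, location, snout to vent length and sex, check the focus, and release within five minutes. Disinfect gear between ponds.

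That day, have one person upload and back up the originals, then crop the best shot, head up with legs included, and name it by capture number. Each student independently compares it with the catalogue, using blotch counts and fusions to narrow the search, and you settle disagreements. Assign a new frog ID only when both find no match. If this gets slow, Wild-ID or HotSpotter can shortlist candidates.

Keep one spreadsheet row per capture, with its frog ID, and a separate log of every survey, including empty ones. Pivot to frogs by surveys, with ones and zeros, and you have your capture histories.

Once approvals are in place, rehearse on 15 to 20 frogs, photographing each twice with different handlers and matching blind. Without tags, that is your best check on missed matches, and on whether the submerged pose works for your species outdoors.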